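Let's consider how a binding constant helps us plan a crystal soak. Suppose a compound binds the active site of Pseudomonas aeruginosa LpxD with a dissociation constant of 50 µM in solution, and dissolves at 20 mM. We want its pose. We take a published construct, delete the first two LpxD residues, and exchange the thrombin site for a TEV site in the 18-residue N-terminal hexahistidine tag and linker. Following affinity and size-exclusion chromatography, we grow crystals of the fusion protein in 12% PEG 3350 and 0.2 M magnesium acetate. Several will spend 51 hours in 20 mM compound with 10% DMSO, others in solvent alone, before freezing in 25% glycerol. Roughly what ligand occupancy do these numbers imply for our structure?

Your soak is at 400 times the dissociation constant, so equilibrium occupancy is 20/(20 + 0.05), or about 99.8%, provided the drop holds excess compound. Fifty-one hours should be ample for diffusion.

Because you keep the tag, its linker could lie in an active site and compete at high local concentration. However, it would have to weaken apparent binding roughly 400-fold to halve occupancy, and even a tenfold penalty leaves about 98%. That requires a well-anchored peptide, whereas most linkers are disordered. Nothing here suggests yours binds, and changing the protease site and junction would tend to disrupt any fortuitous contact in the parent construct. Your solvent-only crystals will show whether the pocket is open.

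Ligand could also wash out during cryoprotection, since a 50 µM binder probably dissociates quickly. Escape from the crystal is slower, so a dip of seconds should cost little, and including compound in the 25% glycerol removes the concern.

Expect essentially full occupancy of accessible sites, nominally 99.8%, and go ahead with the soak. Refined values may be somewhat lower, roughly 0.7 to 1.0, but should be sufficient to define the pose if the crystals diffract well.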